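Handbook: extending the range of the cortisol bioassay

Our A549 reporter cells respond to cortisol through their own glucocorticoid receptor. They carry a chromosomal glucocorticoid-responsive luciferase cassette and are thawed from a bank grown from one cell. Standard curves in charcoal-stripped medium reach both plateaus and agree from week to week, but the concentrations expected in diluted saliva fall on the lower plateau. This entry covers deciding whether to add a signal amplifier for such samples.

The usual approach is to trust the curve and add gain, which can mislead when the receptor is transiently co-transfected. Sensitivity can then look as much as a hundredfold worse, or more, probably because plasmid loads vary, and the receptor should be integrated before judging. Our receptor is endogenous and our reporter is chromosomal, so the usual approach holds.

1. Accept the existing EC50, because no transient plasmids are present to distort it.
2. Add the amplifier to this line as a stable construct, because the cells really do miss the required range.
3. Run parent and amplified cells together, with vehicle and a full cortisol series in triplicate for about 24 hours, so that differences reflect the circuit.
4. Fit Hill curves and compare log EC50 across independent runs, since one plate cannot show reproducibility.
5. Require graded target responses above the vehicle mean plus three standard deviations, because amplification can also raise background.
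6. Check antagonist blockade, spiked saliva and later passages, to establish specificity, matrix tolerance and stability.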